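Separating parkin's transcriptional repression from protein degradation

Parkin is both a ubiquitin ligase and a transcriptional repressor, so a target protein can fall by either route. Mutating the catalytic cysteine does not reliably separate them. In U87 glioblastoma cells, overexpressed wild-type parkin lowers cyclin A and B protein and mRNA. The C431S mutation abolishes the protein decrease but also impairs mRNA repression. Parkin represses both genes through a promoter element, so reading protein recovery as proof of degradation can credit degradation with a fall that comes from reduced transcription.

Why the mutant represses poorly is not established. The substitution may damage the transcriptional function directly, or repression may require ligase activity, perhaps acting on another transcription factor. Do not call repression ligase-independent on the strength of the comparisons below.

Before trusting a catalytic mutant, measure target mRNA and protein with empty vector, wild type and mutant. If wild type leaves mRNA unchanged, or both constructs lower it equally, keep the mutant. If the mutant represses less, separate the effects by location. If you cannot measure mRNA, leave the mechanism unassigned.

To separate by location, fuse a nuclear export signal to the N terminus of wild-type parkin, leaving the catalytic cysteine intact, and express it stably by lentivirus. In U87 cells, this fusion represses neither cyclin transcript and no longer lowers cyclin A protein, but still lowers cyclin B protein.

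Confirm redistribution by imaging and fractionation. Pellet nuclei at 850 × g for 5 minutes, then clear the cytosol at 20,000 × g for 90 minutes, both at 4 °C. Use lamin B1 and tubulin as markers, and calculate nuclear/(nuclear + cytoplasmic) parkin signal. Expect a shift toward the cytosol rather than complete exclusion from the nucleus. The fusion is also much less abundant than wild type, which could itself explain lost repression, so titrate wild type to match before crediting location.

The mutant and fusion behaviors are known for these two cyclins with overexpressed parkin in U87 cells. They are not established for other substitutions such as C431A, other cell lines or other targets.

If matched wild type lowers both mRNA and protein while the fusion lowers neither, pursue transcription with promoter occupancy and a reporter lacking the binding site, remembering that export could also remove nuclear degradation. If the fusion lowers protein without lowering mRNA, cytosolic degradation is possible but unproven, so measure ubiquitination and half-life before assigning it.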